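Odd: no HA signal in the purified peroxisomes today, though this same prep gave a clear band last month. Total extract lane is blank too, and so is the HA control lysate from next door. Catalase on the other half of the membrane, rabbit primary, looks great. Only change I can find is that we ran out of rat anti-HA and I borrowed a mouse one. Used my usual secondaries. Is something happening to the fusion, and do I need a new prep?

It's almost certainly the secondary: your usual anti-rat won't reliably detect a mouse primary. The blank control lysate points to detection, so there's no reason to blame the fusion or make a new prep.

1. Wash the HA half in TBST, three times for five minutes, without stripping.
2. Incubate with anti-mouse HRP at about 1:5,000 to 1:10,000 for an hour, then wash and develop. The primary should still be bound.
3. If the control stays blank, reprobe overnight at 4 °C with the mouse anti-HA at its owner's working dilution, often 1:1,000, since it may need more than your rat antibody did. Failing that, try a fresh aliquot.

Borrow the secondary from whoever lent you the primary, as you'll know that pair works.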